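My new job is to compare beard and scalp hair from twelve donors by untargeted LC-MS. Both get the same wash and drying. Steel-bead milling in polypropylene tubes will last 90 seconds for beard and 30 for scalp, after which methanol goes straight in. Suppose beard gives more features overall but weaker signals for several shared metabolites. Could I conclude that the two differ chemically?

My groups differ in how long their containers are battered before being filled. Abrasion helps a solvent pull substances from a wall, so unequal wear can pass for unequal samples.

Steel beads scratch plastic tubes, and methanol then extracts contaminants. The beard tubes will probably release more, adding features and possibly suppressing real metabolites. That could produce both halves of my supposed result, so I couldn't credit it to the hair. Blank filtering wouldn't restore the weakened signals either.

I'll keep solvent out of the milling tubes altogether. Each dry powder goes into a clean, tared tube, without beads, scraping or rinsing, and gets weighed before its 1 mL of methanol. Each milling time gets mock-transfer blanks. Since the two hair types may leave different amounts behind, I'll compare intensities per milligram of powder actually transferred.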